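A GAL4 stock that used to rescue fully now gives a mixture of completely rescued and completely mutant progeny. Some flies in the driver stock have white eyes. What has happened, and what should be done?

The driver stock almost certainly now contains chromosomes without the GAL4 insertion. Assuming the usual mini-white marker in a white mutant background, the white-eyed flies have no driver, and some of their coloured-eyed siblings have only one copy. Progeny that inherit GAL4 are fully rescued and the rest are fully mutant, whereas a weakening driver would tend to give intermediate phenotypes.

The likeliest cause is contamination by stray flies or a mix-up during transfer. The other possibility is that the insertion was kept over a balancer that has been lost or has allowed it to recombine away. Compare the stock's markers with its recorded genotype, as unexpected ones point to contamination. For a quick confirmation, run a GAL4 PCR on a few white-eyed flies and on rescued and unrescued progeny. Only the rescued ones should be positive. Eye colour may mislead in those progeny, because the UAS construct usually carries mini-white too.

The cleanest fix is to replace the stock from a backup, the stock centre or the lab that made it. If you can't, set up about ten single males with the darkest eyes, each with virgins from a suitable white-eyed balancer stock. Take one balanced, coloured-eyed son from each, cross him to the balancer again, and intercross his balanced offspring carrying the insertion, so that each line descends from one chromosome. Simply removing white-eyed flies won't work, because heterozygotes will keep producing them.

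Check each new line for GAL4 by PCR and for the right expression pattern with UAS-GFP. If the stock also carries your mutation, confirm that by sequencing or failure to complement, since a stray wild-type allele would look just like rescue. Then repeat the rescue alongside a control without the UAS construct.

Keep two copies of the verified stock, flipped separately, and check eye colour whenever you collect virgins. Any recent experiments with the old stock are worth repeating, because some of those flies will have lacked the driver.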